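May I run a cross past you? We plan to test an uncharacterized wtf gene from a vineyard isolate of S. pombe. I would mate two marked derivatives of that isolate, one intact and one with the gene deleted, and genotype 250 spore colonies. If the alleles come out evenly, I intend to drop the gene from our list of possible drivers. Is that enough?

An even split could hide drive. In some supposedly isogenic laboratory stocks, the antidote-only allele wtf18-2 cuts wtf13 transmission from nearly nine tenths to about half when both parents carry it. Whether other natural drivers are affected is unproven, but start the same way. Sequence your gene and its closest antidote-only paralogs in both actual parents, looking for driver-like last exons. Delete any suspect so neither parent has it, and check whether transmission rises. If it remains even, keep the gene listed and test it in a divergent isolate with an empty-vector control.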